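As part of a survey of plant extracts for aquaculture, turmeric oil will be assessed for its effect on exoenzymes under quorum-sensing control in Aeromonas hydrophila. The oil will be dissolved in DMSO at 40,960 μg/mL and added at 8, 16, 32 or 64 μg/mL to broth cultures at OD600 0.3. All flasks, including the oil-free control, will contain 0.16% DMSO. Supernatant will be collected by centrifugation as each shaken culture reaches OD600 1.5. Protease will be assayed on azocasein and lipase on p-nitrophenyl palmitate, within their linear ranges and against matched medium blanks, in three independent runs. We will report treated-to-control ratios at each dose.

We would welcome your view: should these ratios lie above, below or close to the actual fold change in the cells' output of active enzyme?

Supernatant assays like these work most simply with water-soluble additives, relying on the additive being neither turbid, coloured nor a substrate. An oil could violate those assumptions, but turmeric oil is an essential oil, mainly sesquiterpene ketones, so it offers little ester substrate to induce lipase or compete with p-nitrophenyl palmitate. Your top dose is only about 0.007% by volume. Any droplets should scatter little light beside a culture at OD600 1.5, and your matched blanks cover residual yellow colour. Direct inhibition by carried-over oil would require considerable potency after losses to the cells, dilution into the assay and binding to casein or emulsifier. Nothing here suggests that.

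Toxicity could also lower activities, and would matter if you harvested at a fixed time, when slower cultures would contain fewer cells. You are harvesting at equal density, however, and every culture must grow about fivefold with the oil present. Modest slowing will mainly delay collection. If it also reduces secretion per cell, that is a real change in output, although the ratio alone would not attribute it to quorum sensing.

Enzyme secreted before dosing will pull the ratios towards one. Only a fifth of the final biomass is present then, and quorum-controlled enzymes are made mostly at higher density, so this contribution should be small unless inhibition is nearly complete.

I would expect the ratios to lie close to the actual fold change in active enzyme output at matched density. The DMSO is correctly matched to your top dose, and the plan can run as written.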